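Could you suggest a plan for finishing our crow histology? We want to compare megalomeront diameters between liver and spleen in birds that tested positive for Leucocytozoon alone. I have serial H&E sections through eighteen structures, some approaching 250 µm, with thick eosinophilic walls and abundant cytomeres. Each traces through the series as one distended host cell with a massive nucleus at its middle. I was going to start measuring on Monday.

Profiles like yours form when a parasite grows inside one host cell and the cell's nucleus swells into a central body. Without that landmark, you would need to exclude a vessel packed with small meronts, using actin labeling and vascular anatomy. Your series already shows a single cell and its central body every time, so treat all eighteen as megalomeronts.

Go ahead on Monday. Measure each at its widest level, handle the wall consistently, count each structure once, and summarize the diameters by organ within each bird.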